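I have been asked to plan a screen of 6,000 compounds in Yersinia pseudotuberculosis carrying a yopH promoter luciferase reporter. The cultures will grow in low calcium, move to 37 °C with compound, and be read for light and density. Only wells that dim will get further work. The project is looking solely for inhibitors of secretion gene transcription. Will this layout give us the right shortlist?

I should think about what a bright well could hide. With this reporter in low calcium, a compound can take away 30–50% of secretion while the signal and the secretion gene mRNA show no detectable change. That is probably because a secretion defect reaches the promoter only through feedback, which some blocks fail to trigger. If the job were to collect secretion inhibitors in general, I would have to assay the supernatant of every well.

But the job is to find compounds that turn down transcription. Those lower the reporter directly, with no feedback needed. A compound that trims secretion and leaves transcription alone falls outside the project, so passing over it is the correct result. Spinning and transferring all those plates would add work to answer a question we aren't asking.

I'll put DMSO controls on each plate, correct light for density, and set the cutoff from replicate noise. Dim wells will get the usual checks for toxicity and luciferase interference, followed by an mRNA measurement. The reporter screen goes ahead as planned.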